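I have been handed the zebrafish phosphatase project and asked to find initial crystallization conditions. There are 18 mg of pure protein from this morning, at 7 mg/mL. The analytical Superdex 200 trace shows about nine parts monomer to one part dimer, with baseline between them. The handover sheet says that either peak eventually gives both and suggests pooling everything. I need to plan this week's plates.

Baseline separation means exchange is slow, so pooling would sacrifice two distinct samples. Perhaps just one crystallizes, and only before it re-equilibrates. I'll separate and screen 10 mg today and leave 8 mg undiluted at 4 °C, where dimer might overtake monomer. I'll track dimer area over both areas daily for at least three days, stopping early for aggregation or losses. At the plateau, I'll fractionate again and immediately fill waiting plates, matching screens, mg/mL and temperature. There is little precedent, so I won't assume the dimer wins.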